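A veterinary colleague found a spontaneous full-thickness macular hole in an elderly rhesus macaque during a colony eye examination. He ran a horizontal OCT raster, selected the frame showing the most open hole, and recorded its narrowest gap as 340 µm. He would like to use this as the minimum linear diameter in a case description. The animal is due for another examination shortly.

Treat 340 µm as an approximate lower bound. The diameter he wants is the narrowest gap in the hole's widest meridian, and an oval hole can point any way, so horizontal frames can miss its long axis however closely they are spaced. At the next examination, he should center about 24 radial sections on the hole, select the widest at 1:1 scaling, and measure its waist parallel to the pigment epithelium. The human shortfall of roughly 50 µm is not established for macaques, so he should repeat the raster that day and compare directly.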